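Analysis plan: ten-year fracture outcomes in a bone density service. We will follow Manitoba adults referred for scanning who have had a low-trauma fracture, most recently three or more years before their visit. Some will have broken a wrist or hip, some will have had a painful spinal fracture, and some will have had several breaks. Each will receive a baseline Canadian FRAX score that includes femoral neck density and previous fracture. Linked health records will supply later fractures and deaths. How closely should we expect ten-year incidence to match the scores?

Expected result. Agreement will depend on the kind of history. Major osteoporotic fractures should run about 30% above prediction in people with a clinical vertebral fracture or at least two fractures. Hip fractures should run about 70% above prediction in those with at least two. An old hip fracture alone should bring no clear excess for either outcome. The gaps probably arise because FRAX takes previous fracture as a yes or no, without site or number. A single pooled comparison would blur these differences, so the analysis will proceed by history.

1. Count each person's clinically diagnosed, low-trauma fractures, leaving out the skull, cervical spine, hands, ankles and feet. Confirm that none falls within two years of baseline.
2. Form groups for hip, vertebral, other single and multiple fractures. Add referred patients with no fracture as a reference group.
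3. Retain the original FRAX probabilities, calculated with bone density and fracture status entered.
4. Multiply major osteoporotic probability by 1.3 for a clinical vertebral fracture or at least two fractures. Multiply hip probability by 1.7 for at least two fractures. Add nothing for hip fracture itself.
5. For people with both a vertebral fracture and multiple fractures, try 1.3 once and examine their calibration separately.
6. Estimate ten-year incidence in each group with death as a competing risk. Divide it by the mean predicted probability, before and after adjustment.

An excess limited to the vertebral and multiple groups will support correction by history, whereas a similar excess in all five will call for general recalibration. Adjusted averages should come within about 10% of observed risk, with less precision for hip outcomes and less certainty in men.

We will prespecify unadjusted ratios of about 1.3 and 1.7 for the affected groups and outcomes, and use the adjusted probabilities when classifying their risk.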